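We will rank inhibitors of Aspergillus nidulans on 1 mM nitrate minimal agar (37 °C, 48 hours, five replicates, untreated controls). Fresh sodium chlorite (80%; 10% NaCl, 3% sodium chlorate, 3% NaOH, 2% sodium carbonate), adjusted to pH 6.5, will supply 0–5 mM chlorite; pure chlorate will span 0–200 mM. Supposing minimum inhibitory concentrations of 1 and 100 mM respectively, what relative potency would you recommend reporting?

If this ranking turned out wrong despite healthy untreated controls, I would first suspect the chlorite bottle, since those plates never encounter its impurities. Chlorate is the obvious candidate because nitrate reductase makes it toxic to this fungus. Supplying 1 mM chlorite takes about 113 mg of the 80% reagent per litre, bringing along 3.4 mg of sodium chlorate, or roughly 0.03 mM. That is about 3,000 times below chlorate's own inhibitory concentration on the same medium. Even at the top dose it reaches only 0.16 mM, so it cannot plausibly explain the inhibition. The accompanying 0.2 mM or so of salt is trivial, and the pH adjustment deals with the alkali.

I would next ask whether the chlorite changed in the plates. Acid can convert it to chlorine dioxide, but pH 6.5 is more than four units above the pKa of chlorous acid, and growth on nitrate tends to raise the pH. With fresh solution added to cooled agar, conversion should be slow. Modest consumption by the medium would, if anything, understate chlorite's potency.

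I would report chlorite as about 100 times more potent than chlorate on a molar basis, with minimum inhibitory concentrations of 1 and 100 mM for A. nidulans on 1 mM nitrate minimal agar at 37 °C after 48 hours. I would state that the chlorite concentrations account for the 80% purity, give the dilution steps that limit the ratio's precision, and keep the nitrogen source attached to the claim, because chlorate sensitivity depends on it.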